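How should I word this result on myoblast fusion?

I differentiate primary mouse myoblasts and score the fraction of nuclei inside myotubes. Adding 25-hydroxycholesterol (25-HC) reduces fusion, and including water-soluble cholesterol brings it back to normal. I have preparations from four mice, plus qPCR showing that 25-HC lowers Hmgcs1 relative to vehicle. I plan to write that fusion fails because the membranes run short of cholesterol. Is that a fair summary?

Measure SREBP-2 target genes in the wells given both compounds before you write that. Your reading assumes that synthesis stays off during rescue, as textbook feedback predicts. Yet soluble cholesterol added with 25-HC can bring those transcripts back, so you may have cancelled the inhibition. The reason is unknown, and the evidence comes from T cells, so test your own cells, formulation and timing.

1. Split each preparation into vehicle, 25-HC, cholesterol alone and both. Run Ldlr, Hmgcs1, Fdft1 and Dhcr7 in every arm. Take ΔCt as target Ct minus reference Ct, calculate 2^(−ΔCt), and divide by the same mouse's vehicle value.

2. Let the combined arm decide your wording. If transcripts stay low while fusion returns, cholesterol probably bypasses the block. If they rebound, cholesterol supply, restarted synthesis and neutralisation of 25-HC all fit, and intermediates remain candidates.

3. Inhibit the pathway another way. Titrate atorvastatin around 5 µM, with and without 250 µM mevalonate, watching viability. A fusion defect that mevalonate reverses supports a need for pathway activity. Mevalonate may still fail against 25-HC, which also represses later enzymes.

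4. Probe the side branches. See whether prenyltransferase inhibitors copy the statin, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol reverses its effect.

5. Assay cellular cholesterol before saying that it ran short. An unchanged total can still hide a change in one membrane pool.

If genes and fusion both recover, write: "Cholesterol counteracted 25-HC, and fusion tracked expression of the cholesterol biosynthesis pathway." Any fusion regulator that recovers alongside them is only a candidate mediator. A claim about flux would need isotope tracing, because transcripts do not give synthesis rates.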